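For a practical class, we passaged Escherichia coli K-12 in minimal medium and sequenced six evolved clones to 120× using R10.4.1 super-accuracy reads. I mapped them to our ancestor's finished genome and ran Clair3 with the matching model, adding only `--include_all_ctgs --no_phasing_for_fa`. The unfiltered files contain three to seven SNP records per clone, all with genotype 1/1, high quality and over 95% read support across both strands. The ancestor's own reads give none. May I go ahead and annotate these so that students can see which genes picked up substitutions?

Yes, go ahead. Clair3 lists from bacteria need extra attention when they are produced with `--haploid_precise`, which deletes anything the program considers heterozygous, occasionally including real SNPs. In that situation you need another caller to find positions that have disappeared from every file.

Your command did not include that option. Any SNP labelled heterozygous would still be visible in the unfiltered output, and all of yours are 1/1. Nothing has been lost by that route, so there are no such calls to rescue. For a haploid clone, simply read 1/1 as the alternative base.

Annotate the SNPs with a tool such as SnpEff, using gene coordinates from the same ancestral genome you mapped to. Make a table showing the clone, position, gene and predicted amino acid change, and note the neighbouring genes for intergenic sites. Then have the students look for genes hit in more than one independently passaged line, as these are good candidates for adaptation. Label the table as substitutions only, since insertions, deletions and mobile-element movements are a separate analysis.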